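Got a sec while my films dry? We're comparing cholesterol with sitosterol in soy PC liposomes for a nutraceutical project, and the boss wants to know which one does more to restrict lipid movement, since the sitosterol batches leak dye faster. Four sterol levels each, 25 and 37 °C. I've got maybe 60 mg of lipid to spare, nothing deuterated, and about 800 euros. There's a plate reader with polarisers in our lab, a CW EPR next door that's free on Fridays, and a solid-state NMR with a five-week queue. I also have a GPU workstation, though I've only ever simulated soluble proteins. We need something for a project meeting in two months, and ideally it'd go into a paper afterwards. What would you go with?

I'd use DPH anisotropy on the plate reader as the main measurement and confirm it with EPR on Fridays. Both fit your time and lipid supply, and I'd expect cholesterol to restrict the chains more.

1. Make 0, 10, 20, 30 and 40 mol% sterol, sharing the sterol-free control. Three independent preps at 1.5 mg each use about 40 mg. Split each between the assays, and keep the soy PC under nitrogen and dark, since oxidation also causes leaks.

2. For fluorescence, extrude to 100 nm and use 0.1 to 0.2 mM lipid with one DPH per 300 lipids. Incubate for 30 to 60 minutes in the dark, then read at about 360/430 nm in black plates at both temperatures. Calibrate the G factor and subtract unlabelled liposome blanks. Check now that your polarisation optics cover those wavelengths.

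3. For EPR, add 1 mol% 5-doxyl stearic acid to about 0.7 mg of lipid and hydrate in 30 µL without extruding. Compare outer splittings, starting with 0, 20 and 40%. Both probes should fit your budget.

4. Measure sterol and phospholipid after extrusion. Sitosterol is less soluble in bilayers and can crystallise out, so the leaky batches may simply contain less. Look for crystals between crossed polarisers, check the sitosterol's purity, and plot against measured content. An enzymatic cholesterol kit can work if calibrated separately with sitosterol.

5. Run dye leakage on matched preps, checking vesicle size if you can. If order tracks leakage, you have a good explanation. If order is equal but leakage differs, suspect crystals, oxidation or size.

Aim to finish fluorescence by week three and EPR by week six. Both readouts mainly reflect order, so say "restricts" rather than "slows". Even if lineshape fitting supports a rate change, the label may slow more than the lipids do. That is uncertain for soy PC, so check with NMR relaxation before claiming slower lipids.

I'd skip simulations for now. For the paper, natural-abundance carbon-13 NMR can give label-free order parameters without deuteration, so join the queue if you can buy more lipid, allowing 20 to 50 mg per sample.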